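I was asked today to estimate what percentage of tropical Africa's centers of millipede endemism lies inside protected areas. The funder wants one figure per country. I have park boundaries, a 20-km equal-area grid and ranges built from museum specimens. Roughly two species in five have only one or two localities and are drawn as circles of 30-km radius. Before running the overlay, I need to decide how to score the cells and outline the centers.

I should score cells by summing 1/(A + 60,000 km²) over all species, where A is range area. Those circles usually understate ranges, so plain 1/A would turn collecting sites into centers, and my percentages would partly measure how well parks protect collectors' stops. The constant must dwarf the buffer, and this one is about twenty times its area. It is an unvalidated starting value, so I'll compare maps from 0 to 120,000 km² and take the smallest constant that fades isolated specks while keeping small, well-documented centers. Then I'll overlay the parks.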